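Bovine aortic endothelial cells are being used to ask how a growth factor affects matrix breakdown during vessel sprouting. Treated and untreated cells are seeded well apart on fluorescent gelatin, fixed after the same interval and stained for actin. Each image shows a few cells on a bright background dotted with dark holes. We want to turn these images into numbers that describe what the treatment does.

Begin with how a hole forms. A cell can digest the gelatin it touches, or release protease, possibly on vesicles, that digests gelatin elsewhere. Treatment need not affect both routes equally.

Suppose a field holds N cells, of which a fraction f degrade, each with an average of L underlying spots. Let the uncovered area A carry D spots per unit area. Then:

Total spots = N × f × L + D × A.

Counting only beneath cells discards the second term. Counting everything keeps it, but if the first term supplies a share w of the control spots, then at matched cell number:

Pooled fold change = w × inside fold change + (1 − w) × outside fold change.

This weighted average always understates the larger change, so the terms must be estimated separately.

1. Threshold actin and fill holes to obtain a mask. A is field area minus mask area.
2. Count spots blind and assign each to the inside or outside. Check any automated threshold and size limit against manual counts, then hold them fixed.
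3. Calculate f as cells with underlying spots ÷ all cells, L as underlying spots ÷ degrading cells, and D as outside spots ÷ A.
4. Coating flaws also contribute to D, so measure a coverslip incubated without cells. If D does not exceed this blank, f and L suffice.
5. D still depends on cell number and time. Match both across at least three independent experiments.

Moving cells add one more contribution to D, their footprints. Track them on the same gelatin, since speed depends on substrate. If the group with higher D is no faster, greater travel is unlikely to explain it, although more active cells could leave more footprints.

Attributing D to secretion requires finding protease in conditioned medium and vesicles, then depleting it and remeasuring. The derivation assumes sparse cells and distinct spots. Where spots merge, use degraded area in each compartment.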